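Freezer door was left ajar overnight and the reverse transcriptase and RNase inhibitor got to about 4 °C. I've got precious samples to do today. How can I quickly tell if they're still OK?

They're very likely fine, as both usually tolerate a night at 4 °C in their glycerol buffers. You can confirm that in about three hours, or skip the wait by borrowing both for today's samples.

For the reverse transcriptase, take a good, expendable RNA and run your usual reaction at normal input and at 1:10 and 1:100, plus a no-RT control. Run unaffected enzyme alongside if available, or compare with earlier cDNA from the same RNA and input. Then do qPCR for a familiar gene. Cqs within about half a cycle to one cycle of the control, with roughly 3.3 cycles between dilutions, mean you can go ahead. If you need full-length cDNA, check a long amplicon too.

That won't test the inhibitor, because clean RNA survives without it. It's also the more oxidation-sensitive of the two, so replace it if you can. Otherwise, incubate RNA for 30 minutes at 37 °C in RT buffer with fresh DTT and a few very high dilutions of RNase A, with and without inhibitor, and look for protected rRNA bands on a gel. Do this well away from your RNA bench.

Whichever tubes you use, commit only half of each precious sample today. If the RNA was in that freezer too, check its integrity first.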